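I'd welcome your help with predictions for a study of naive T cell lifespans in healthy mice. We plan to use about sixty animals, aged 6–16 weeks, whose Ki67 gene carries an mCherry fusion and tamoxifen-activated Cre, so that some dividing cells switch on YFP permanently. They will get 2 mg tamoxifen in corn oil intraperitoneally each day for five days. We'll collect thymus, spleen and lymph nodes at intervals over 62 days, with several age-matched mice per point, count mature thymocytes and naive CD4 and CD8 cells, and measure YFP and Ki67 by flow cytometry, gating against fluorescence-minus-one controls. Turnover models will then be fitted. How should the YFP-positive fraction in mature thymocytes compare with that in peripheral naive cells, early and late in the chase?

The pattern follows from where division happens. Thymocytes proliferate heavily before selection, whereas peripheral naive cells in adult mice rarely divide. Tamoxifen will therefore mainly label thymic precursors, which mature and leave over roughly one to three weeks. Naive cells acquire YFP mostly through this export and then persist for weeks to months.

One concern is that the labelling disturbs the system. Tamoxifen and activated Cre can transiently reduce thymic cellularity, and the Ki67 fusion could in principle affect cycling. However, Ki67 is largely dispensable for proliferation, and the drug and its active metabolites should mostly clear within a week or two of dosing. Reversing the predicted pattern would take a near halt in export or rapid loss of labelled cells, and neither is likely. A modest dip in output could affect the fitted rates, so use your measured thymocyte counts as the input and compare them with a few oil-only and Cre-negative mice.

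Another possibility is that labelled marrow progenitors keep supplying YFP-positive thymocytes. Some will, but long-lived stem cells are mostly quiescent and should label much less efficiently than cycling thymocytes. I would expect a low tail of thymic labelling, which the measured input also accommodates.

Early in the chase, the YFP-positive fraction should be much higher in mature thymocytes than in peripheral naive cells, peaking roughly one to two weeks after dosing. It should then fall as unlabelled precursors replace the marked cohort. The peripheral fraction should rise more slowly to a lower, broader peak, around the time the curves cross, probably three to five weeks in. By day 62, I expect the order to be reversed, with naive CD4 and CD8 cells retaining a higher, slowly declining YFP fraction while mature thymocytes have lost most of theirs.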